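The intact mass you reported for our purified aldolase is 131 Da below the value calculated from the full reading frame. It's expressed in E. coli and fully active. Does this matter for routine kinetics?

No, it doesn't matter for routine kinetics. A loss of 131 Da matches removal of the initiator methionine, which E. coli methionine aminopeptidase does routinely when the second residue is small, such as alanine, serine, glycine or proline. A glance at your sequence will confirm that it fits.

Use the mass without methionine in your records and when converting to molar concentration. The correction is only about 0.3% for a 40 kDa subunit, and the molar extinction coefficient at 280 nm is unchanged, so existing results need no recalculation. With the enzyme fully active, you can go ahead and use the prep as it is.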